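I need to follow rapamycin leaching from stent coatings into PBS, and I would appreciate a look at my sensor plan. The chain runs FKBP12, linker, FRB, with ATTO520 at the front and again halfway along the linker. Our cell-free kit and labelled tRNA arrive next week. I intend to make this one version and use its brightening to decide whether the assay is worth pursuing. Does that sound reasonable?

A weak signal from that version could make you abandon a workable assay. Reorder it as dye, spacer, FRB, linker, FKBP12, and delete the middle label. FRB has four tryptophans to FKBP12's one, and they need to contact the dye to provide the quenching that rapamycin relieves. A second dye can reduce the response, perhaps by adding quenching that binding never lifts. Evidence on other linker positions is lacking, so test any you consider against the single-dye version. Judge feasibility on saturated over drug-free fluorescence, expecting roughly 1.5-fold at best.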